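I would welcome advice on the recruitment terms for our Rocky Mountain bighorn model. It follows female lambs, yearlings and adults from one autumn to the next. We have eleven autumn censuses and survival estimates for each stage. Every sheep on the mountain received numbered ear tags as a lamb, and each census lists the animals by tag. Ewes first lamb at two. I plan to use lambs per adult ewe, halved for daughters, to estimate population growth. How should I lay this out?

Your ratio is the right one for these records. Lambs per ewe becomes unreliable when observers judge age by appearance and put some yearlings of both sexes in the ewe total. In that case, one pools all yearlings into the denominator and counts yearling females twice in the model. Your sheep were tagged as lambs and are recorded individually, so their ages are known and your ewe total contains only adult females. You can proceed as planned.

1. Assign each animal its sex and age at each census from the tagging records. Count females aged two or more as adults, including those without a lamb.

2. Calculate R = lambs / adult ewes for each autumn, leaving all yearlings out.

3. Predict female lambs as 0.5 × R × A, where A is the number of adult females in the same autumn as the lambs. The 0.5 assumes that half the lambs are female.

4. Write the top row as [0, 0.5 × R × SY, 0.5 × R × SA], where SY and SA are annual yearling and adult survival and R belongs to next autumn. The yearling column has an entry because its survivors will be two by then. The lamb column is zero because its survivors will be yearlings, which are outside your denominator.

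5. Complete the matrix with a second row of [SL, 0, 0], where SL is survival from the first autumn to the second, and a third row of [0, SY, SA].

6. Confirm that it reproduces a census. If 50 adult ewes were accompanied by 22 lambs, R would be 0.44, and the model should return 11 female lambs from those adults.

7. Take the dominant eigenvalue for growth under constant rates, or apply the annual matrices in order to follow your eleven years.

R already reflects lamb deaths before autumn, so do not multiply by summer survival as well.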